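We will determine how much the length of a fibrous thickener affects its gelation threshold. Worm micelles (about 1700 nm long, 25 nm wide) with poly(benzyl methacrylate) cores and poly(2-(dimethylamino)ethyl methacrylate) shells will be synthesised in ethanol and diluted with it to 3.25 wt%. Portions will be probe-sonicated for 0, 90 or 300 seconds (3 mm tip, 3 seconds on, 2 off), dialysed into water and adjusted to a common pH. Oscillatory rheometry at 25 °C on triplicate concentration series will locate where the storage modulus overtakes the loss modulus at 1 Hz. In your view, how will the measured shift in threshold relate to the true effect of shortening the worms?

Shorter worms need a higher concentration to form a network, so the threshold should rise with sonication time, roughly in inverse proportion to length if they are rodlike. That comparison would be confounded if sonication also changed their thickness substantially. However, diameter is set mainly by the core block's length, and remodelling requires insoluble, sluggish poly(benzyl methacrylate) chains to repack. A few minutes of pulsed sonication, with ordinary cooling, should snap the worms while leaving them about 25 nm wide. A change of a nanometre or two would be minor beside a severalfold shortening. With chemistry, dialysis and pH shared across samples, the measured shift should closely reflect the true effect of shortening the worms.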